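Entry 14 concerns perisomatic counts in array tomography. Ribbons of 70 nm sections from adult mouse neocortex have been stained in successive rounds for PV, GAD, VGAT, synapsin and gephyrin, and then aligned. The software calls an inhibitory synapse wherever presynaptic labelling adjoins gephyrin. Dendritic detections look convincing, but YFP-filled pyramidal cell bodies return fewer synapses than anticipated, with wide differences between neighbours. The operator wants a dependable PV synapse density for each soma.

The likely cause is the gephyrin requirement. Even with thin sections, expect about 20–35% of real somatic inhibitory synapses to show no gephyrin, compared with only 10–15% on dendrites. A rule that looks sound in the neuropil therefore does worse on cell bodies. It also selects large boutons, and the share it misses differs from cell to cell.

To correct the count, proceed as follows.

1. Add a staining round for the GABA-A receptor α1 subunit and register it to the existing volume.
2. Hide gephyrin, reconstruct the YFP soma and collect all PV-positive, VGAT-positive boutons touching it. Vary the size filter to see what it excludes, because tight filters preferentially lose gephyrin-negative terminals.
3. Require GAD, VGAT and synapsin together on at least two consecutive sections.
4. Require adjacent α1 on at least one section, lying between the bouton and that soma. This guards against counting bystanders.
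5. Restore gephyrin, step through all sections of each contact, and log it as detected or undetected.
6. Tabulate appositions, receptor-confirmed synapses and the gephyrin-positive fraction by cell and animal. Divide confirmed synapses by the reconstructed surface area to obtain density.

As a rough check, appositions should be near 0.15 per µm², and about two-thirds to four-fifths of confirmed synapses should show gephyrin. Bright gephyrin on nearby dendrites in the same sections makes a staining fault unlikely. Do not lower the threshold until everything colocalises, and do not rescue old counts with a single multiplier. An undetected signal may mean scarce protein, and it does not show that the synapse is inactive.

These expectations rest on limited material that is not all PV-specific, and other laboratories report mixed results. Confirm them for your region and age by examining some negative contacts with serial electron microscopy, looking for clustered vesicles and a synaptic junction with the soma.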